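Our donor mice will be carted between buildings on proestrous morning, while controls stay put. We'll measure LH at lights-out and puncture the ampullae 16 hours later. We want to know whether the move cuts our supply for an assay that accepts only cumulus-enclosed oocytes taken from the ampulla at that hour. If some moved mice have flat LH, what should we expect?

Expect a lower yield, since most mice without a detected surge will have empty ampullae, although an occasional one will supply oocytes.

A single collection long after a stress does make me think about events that finish before anyone looks. Some stressed mice apparently ovulate early, and by morning their oocytes have passed beyond the ampulla. That could happen in yours, but it misleads only when an empty ampulla is taken to mean that no ovulation occurred.

Your assay would reject those oocytes anyway, so such a donor contributes zero either way. Puncture the ampullae as planned and compare usable oocytes per mouse, including the zeros.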